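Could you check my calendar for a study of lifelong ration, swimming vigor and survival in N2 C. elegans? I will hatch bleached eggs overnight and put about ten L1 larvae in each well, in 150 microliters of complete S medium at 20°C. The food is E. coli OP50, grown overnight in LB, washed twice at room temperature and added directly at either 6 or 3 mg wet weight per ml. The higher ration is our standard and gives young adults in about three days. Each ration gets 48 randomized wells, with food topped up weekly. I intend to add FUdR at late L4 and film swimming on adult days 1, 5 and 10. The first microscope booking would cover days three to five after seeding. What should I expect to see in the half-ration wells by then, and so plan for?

Halving the ration will delay development only if it reduces what the larvae actually eat. At 3 mg per ml, each well starts with 450 micrograms of bacteria, or about 45 per worm, and a young adult weighs only a few micrograms. Even allowing for inefficient conversion, that leaves food to spare through the larval stages. The concentration is also still in the region of hundreds of millions of cells per ml or more, enough to support growth at close to the usual pace.

Could some larvae arrest or become dauers, leaving you to film only the fast developers? That is favored by scarce food, crowding and warmth, and you have ten well-fed animals per well at 20°C. Overnight hatching is too brief a starvation to cause much trouble. The bacteria are fresh and prepared identically for both rations, so your three-day standard already accounts for their quality, the washing and any settling in the wells. Complete S medium supplies cholesterol equally to both groups.

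The rations are more likely to diverge later, because adults eat much more than larvae and the lower supply will run down sooner between weekly additions. That is part of the treatment you are studying, and it should not move the first filming. A developmental lag would matter most at FUdR addition, since dosing younger larvae can cause defects that would later look like poor swimming. You are dosing by stage, which covers this, provided you look at both rations from about 48 hours. Late L4 will probably come before your microscope booking begins.

I would expect young adults in the half-ration wells at about day three, perhaps several hours behind the others and slightly smaller, with adults throughout by day four. I am fairly confident of that, and your three-day booking absorbs the uncertainty about the exact lag. Keep one calendar for both groups, with adult day 1 at about day three after seeding, and book the later films for about days seven and twelve.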